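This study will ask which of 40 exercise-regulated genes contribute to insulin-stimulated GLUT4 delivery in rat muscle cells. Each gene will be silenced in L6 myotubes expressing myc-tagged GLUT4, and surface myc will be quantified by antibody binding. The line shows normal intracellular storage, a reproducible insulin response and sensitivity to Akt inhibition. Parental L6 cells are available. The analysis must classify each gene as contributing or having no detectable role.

Surface measurements of tagged GLUT4 can remain steady under knockdowns that alter endogenous GLUT4, even when localisation and inhibitor responses are normal. Comparison with non-targeting wells alone could therefore misclassify real regulators. Because the evidence comes from a single adipocyte construct, we will test whether it applies here before classifying genes.

Panel. Both lines will be differentiated and transfected together with non-targeting siRNA and siRNAs against about ten regulators, including Rab10, Stx16, Stx6 and Vps45. We will confirm expression in muscle and comparable depletion. Akt1/2 and Tbc1d4 will not serve as decisive controls, since their knockdowns can behave unexpectedly.

Measurements. Myotubes will receive zero, submaximal or maximal insulin for 20 minutes in bicarbonate-buffered medium, with doses confirmed for L6. Antibodies to extracellular GLUT4 cannot be relied on in these cells, so parental GLUT4 will be measured by plasma membrane fractionation, supported by glucose uptake. We will first verify that its insulin response is measurable. Surface myc will be measured in the tagged line. Surface transferrin receptor, an endogenous control cargo, and total GLUT4 will be measured in both. Totals will be reported separately so that ratios do not hide protein loss.

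Model. Each response will equal knockdown signal divided by non-targeting signal for the same line, cargo and dose. Across the panel we will fit tagged-line response = intercept + slope × parental response. The panel must change parental GLUT4 beyond noise for this fit to be informative.

Decisions. We will accept the reporter if its slope is close to one and residual scatter is compatible with replicate variation. A flat GLUT4 slope with a receptor slope near one will move the study into parental cells, without any attempt at rescaling. Two flat slopes will prompt a review of transfection and noise. Important negatives will be listed as "reporter unaffected" until retested on endogenous GLUT4 in parental myotubes.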